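How much does "specific" really promise? I have been reading about SMI-32, an antibody used to pick out pyramidal neurons in macaque cortex. It also stains some large multipolar cells, probably interneurons, so a receptor found only in interneurons can seem to occur in pyramidal cells.

Then there is a mouse GFAP-CreER line, used to delete genes in glia. It also acts in rare cells lining skin vessels, which surveys miss when they stain only for expected cell types. Both tools reach further than their reputations, and it takes an unrelated identifier to see that.

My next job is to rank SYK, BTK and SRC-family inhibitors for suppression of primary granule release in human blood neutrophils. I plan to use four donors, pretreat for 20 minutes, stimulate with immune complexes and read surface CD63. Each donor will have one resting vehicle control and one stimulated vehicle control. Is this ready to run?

I too am letting a label define its bearer, so unintended bearers would pass unnoticed. CD63 is my SMI-32, primary granules are my pyramidal cells or glia, and other CD63-positive vesicles are the cells nobody meant to include. A drug that spares their traffic would look too weak. Unlike those cells, though, the vesicles lose their separate identity on fusing with the surface, so my second identifier should be what they release.

In HoxB8-derived mouse neutrophils, abolishing myeloperoxidase release can leave roughly half the CD63 signal, depending on the pathway hit and probably owing to those vesicles. Signaling knockouts can also depress resting CD63. For briefly treated human cells, both are only suspicions, but I should test them.

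I will add a resting well for every inhibitor, chill and spin the plate, and save supernatants at −80°C with protease inhibitors for myeloperoxidase ELISA. The pellets will give me CD63 and viability. After excluding toxic treatments and subtracting each drug's own baseline, I will compare the two readouts and rank on myeloperoxidase.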